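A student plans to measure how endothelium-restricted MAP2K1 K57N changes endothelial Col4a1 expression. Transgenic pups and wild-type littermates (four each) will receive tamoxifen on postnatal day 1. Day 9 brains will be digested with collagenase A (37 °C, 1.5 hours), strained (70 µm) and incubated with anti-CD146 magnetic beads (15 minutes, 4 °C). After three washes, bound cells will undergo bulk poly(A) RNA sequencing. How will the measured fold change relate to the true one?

Bulk sequencing averages over everything on the beads, so the question is whether other cells supply much of the Col4a1 RNA. A few stray astrocytes would matter little. However, CD146 is also strongly expressed by pericytes and vascular smooth muscle cells in the developing brain. The beads will bind these mural cells directly, and washing will not remove them. Pericytes can also stay attached to small vessel fragments that pass a 70 µm strainer.

Mural cells are numerous enough to matter, with roughly one for every few endothelial cells, and they express Col4a1 abundantly because they help build the same basement membrane. They do not express the endothelium-restricted mutant. Having them in both groups does not cancel the error, because adding a background to both sides of a ratio pulls it towards one.

As a rough illustration, if mural cells supply 30% of the Col4a1 transcripts in controls and remain unchanged, a true threefold endothelial increase would appear as 0.7 × 3 + 0.3 = 2.4-fold. A decrease would be diluted too. If the mutation alters mural coverage or expression, the estimate could shift further in either direction. Pdgfrb, Rgs5 and Acta2 reads would reveal the mixture, and sorting single CD31-positive, PDGFRβ-negative, CD45-negative cells would largely avoid it.

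The measured fold change will therefore probably have the right direction but understate the true endothelial change.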